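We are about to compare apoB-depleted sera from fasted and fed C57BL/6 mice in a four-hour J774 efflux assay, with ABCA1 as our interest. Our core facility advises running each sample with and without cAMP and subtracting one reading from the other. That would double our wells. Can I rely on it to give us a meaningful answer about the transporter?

Yes, as the standard proxy for ABCA1. Subtraction isolates what cAMP adds, exposing differences that similar totals can conceal. Expect two percentage points or less, no more than roughly a fifth of the total. It may understate ABCA1's full contribution if the cells have substantial activity beforehand or induce weakly. Run all sera both ways in triplicate, subtract each condition's blank, and retain negative differences. Pilot enough wells and mice to resolve a fraction of a point, then report the fasted and fed increments with both totals.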